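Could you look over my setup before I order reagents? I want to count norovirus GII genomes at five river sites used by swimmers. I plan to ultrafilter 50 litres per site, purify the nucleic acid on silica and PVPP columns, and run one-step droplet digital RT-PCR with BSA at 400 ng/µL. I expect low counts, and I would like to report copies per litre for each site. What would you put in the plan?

The usual approach is to add BSA and trust the droplet count, but a genome that fails to amplify is never counted. In one-step RT-qPCR, there is at least one similarly purified concentrate where BSA barely moves norovirus Ct and T4 gene 32 protein (gp32) brings it forward several cycles. That benefit varies between labs, and you need to find out whether it carries over to droplets.

Spike the same amount of norovirus RNA into your most troublesome extract and into clean water, staying within the countable range. Run both in triplicate on one plate, using your BSA mix with and without gp32 at 25 ng/µL. Include unspiked extract and no-template wells. Confirm that droplets form normally and that positives separate clearly from negatives.

You have no Ct, so compare copies per microlitre after subtracting the unspiked background. Keep a spiked control for every site, and dilute or repurify extracts that recover much less than water does.

If gp32 raises the extract's count by more than the replicates vary, put it in every sample and reference reaction. If it does not, count with your present mix.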